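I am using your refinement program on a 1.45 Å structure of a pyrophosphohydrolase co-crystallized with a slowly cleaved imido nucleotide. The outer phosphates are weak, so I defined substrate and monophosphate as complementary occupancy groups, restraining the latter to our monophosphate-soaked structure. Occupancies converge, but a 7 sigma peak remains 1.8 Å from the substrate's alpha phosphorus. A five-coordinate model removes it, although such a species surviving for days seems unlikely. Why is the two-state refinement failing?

Most likely, the restraint to the soaked structure is holding your product in the wrong place. In-line attack inverts the alpha phosphate and leaves its new oxygen roughly where your peak is. Product formed in the site can keep that pose, whereas soaked monophosphate can settle into a relaxed one. If neither component can reach that density, the occupancies will still converge, and a five-coordinate model will help simply by putting an atom there.

Check whether the peak lies opposite the bridging nitrogen, at an angle near 180° through phosphorus. Then remove the reference restraints, keep normal geometry restraints, and rebuild the product phosphate into an omit map. Put the attacking water in the substrate's occupancy group, with matching alternate location labels, so it cannot repel the product. Refine from several starting occupancies, looking for a flat difference map and B factors similar to those of neighbouring atoms.

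Both models may fit, so get an independent product reference by ageing the same co-crystals, without fresh analogue, until the outer phosphates vanish from omit maps. Build that product starting from a ligand-free model and superpose it. If an oxygen lands in your peak, restrain to that pose instead. Product may relax or leave first, so collect several ages.

If the soaked position still has density, you may need both product poses. Check also for retained leaving group, since weak outer phosphates can reflect disorder as well as cleavage.

Should the peak survive, compare younger and older crystals, where a product peak should grow as the substrate fades. I would consider a five-coordinate species only after these tetrahedral mixtures fail.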